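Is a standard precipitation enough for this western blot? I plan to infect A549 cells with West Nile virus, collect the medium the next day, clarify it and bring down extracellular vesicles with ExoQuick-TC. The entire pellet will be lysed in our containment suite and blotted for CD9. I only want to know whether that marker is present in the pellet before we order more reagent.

Yes, it is enough. Precipitating untreated medium causes trouble when you analyse the pellet's RNA, because viral RNA comes down too and can pass for vesicle cargo. For that work, you would first heat the medium at 56°C for 30 minutes with RNase A present. Your whole pellet is going to a protein blot, however, and viral RNA cannot create a CD9 band. Keep the material contained until it has been through your facility's validated inactivation procedure. Precipitate the clarified medium as planned and run the blot with your usual controls.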